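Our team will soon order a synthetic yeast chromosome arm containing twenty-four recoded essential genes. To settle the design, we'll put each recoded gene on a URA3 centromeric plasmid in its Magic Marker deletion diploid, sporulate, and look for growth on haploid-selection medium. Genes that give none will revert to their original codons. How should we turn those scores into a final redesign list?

Ordinarily you would revert whatever fails on the plates, but that risks undoing good designs. In some plasmid setups this assay loses about a third of true rescues, even with unaltered yeast genes. Other labs' outcomes are mixed, so find out how yours performs.

Take a few apparent failures, each with its original gene and empty vector. Repeat the plating at standard and higher densities, with extra incubation time. In parallel, introduce those plasmids into ordinary heterozygous deletion diploids and dissect tetrads onto YPD. Unless a plating condition gives the same answers and the original genes pass, dissect every failure. Even with agreement, dissect those that would force a costly redesign.

Read the tetrads after about a week. G418 resistance together with death on 5-FOA identifies a deletion spore living on your recoded gene, however small the colony and even if only three spores grew. Flag consistently smaller colonies than the original gene gives as partial rescue, and weigh those designs separately.

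Revert a dissected design when its controls behave and plenty of wild-type spores inherit it, but no deletion spore is rescued.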